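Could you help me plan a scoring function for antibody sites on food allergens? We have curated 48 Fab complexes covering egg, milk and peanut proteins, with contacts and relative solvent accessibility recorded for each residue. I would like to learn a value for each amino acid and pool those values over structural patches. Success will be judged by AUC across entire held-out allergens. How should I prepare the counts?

Leave the accessibility column aside while counting. Residues within 4 Å of the Fab form the epitope class, and all remaining residues, however deeply buried, form the background. Within training families, add pseudocounts and take the log of each amino acid's epitope frequency divided by its background frequency. Sum these values over roughly 22 Å, weighting nearer residues more.

This works largely because patches of surface and core differ in composition, which whole-allergen AUC rewards. A surface-only background removes much of that information, and a later exposure term does not fully replace it.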